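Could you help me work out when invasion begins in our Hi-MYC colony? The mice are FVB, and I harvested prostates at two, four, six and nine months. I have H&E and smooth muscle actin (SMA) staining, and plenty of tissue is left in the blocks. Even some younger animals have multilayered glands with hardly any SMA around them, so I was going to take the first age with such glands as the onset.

In MYC-driven prostate, the muscle sheath disappears before the basal cells do. Your rule would date muscle loss, which often happens while a cribriform lesion is still in situ, and could put onset too early.

Cut adjacent sections at every age for H&E, SMA and keratin 5, and check that benign glands show basal staining. Wherever SMA is missing, search the border for flattened keratin 5-positive cells. A multilayered gland that keeps some and stays out of the stroma is cribriform prostatic intraepithelial neoplasia (PIN).

Next, follow the edges of those glands for small buds entering stroma. Log these as apparent microinvasion, noting whether basal cells persist. Expect their nuclei to be less alarming than those of PIN, because waiting for huge nucleoli would push your onset too late.

Reserve unequivocal carcinoma for glands that infiltrate stroma or fat and have no basal cells, even on a second level. Then give two onset ages, one for apparent microinvasion and one for carcinoma. No validated size cutoff exists, so settle your counting rules before reading the series.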